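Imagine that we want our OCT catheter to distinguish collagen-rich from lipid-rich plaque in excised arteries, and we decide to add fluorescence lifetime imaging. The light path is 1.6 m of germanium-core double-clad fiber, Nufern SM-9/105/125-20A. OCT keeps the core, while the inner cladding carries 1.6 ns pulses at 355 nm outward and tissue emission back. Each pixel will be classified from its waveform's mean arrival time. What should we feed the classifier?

Average the entire waveform and you risk classifying brightness. The fiber itself fluoresces, probably near its entrance, in colors that overlap the tissue's. That light arrives roughly 16 ns early, so dim pixels acquire falsely short lifetimes.

First compare saline with your dimmest artery, at operating power in every channel. You want an unsaturated blank that finishes before the tissue pulse begins. Then open a time gate in the valley and subtract the instrument response's mean time, including transit, from the later pulse's. Those gated lifetimes are what we will give the classifier.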